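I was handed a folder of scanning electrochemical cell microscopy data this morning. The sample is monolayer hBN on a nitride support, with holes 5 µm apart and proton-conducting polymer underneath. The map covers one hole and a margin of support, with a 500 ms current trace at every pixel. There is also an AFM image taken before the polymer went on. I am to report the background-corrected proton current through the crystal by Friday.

If I simply drew a circle around the hole and called everything outside it background, I could end up subtracting real transport. Protons can cross supported hBN at a wrinkle and follow the cavity beneath it to a hole. Such pixels would inflate my blank.

So I need to know where the wrinkles run. The existing AFM image won't do, because applying the polymer makes new ones. I'll take fresh height and adhesion maps that include the adjacent holes, since any of them could feed a ridge in my margin.

Next I'll average the final 100 ms of each trace, check from the barrel-to-barrel current that bright and dark pixels wetted alike, and lay the currents over the topography. Only flat support clear of ridges and rims goes into the blank, which should be near 10 fA. Active lines that lead to a hole get reported separately as probable transport. Unconnected activity gets checked for leaks or damage.

I may find no lines at all. They have rarely been observed, and the water thought to carry the protons is only inferred.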